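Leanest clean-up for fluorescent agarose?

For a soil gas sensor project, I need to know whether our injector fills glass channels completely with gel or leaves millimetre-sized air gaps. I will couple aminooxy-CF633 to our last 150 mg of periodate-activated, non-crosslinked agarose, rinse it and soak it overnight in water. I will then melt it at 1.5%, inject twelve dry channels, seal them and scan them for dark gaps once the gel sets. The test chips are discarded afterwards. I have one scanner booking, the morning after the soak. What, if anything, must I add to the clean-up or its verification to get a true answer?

My scanner will show where CF633 is, and I want to know where air is. A rinse and an overnight soak may leave some uncoupled dye, so the signal could pool bound and free label. That would matter if I were measuring coupling or following the polymer, but here both forms sit in the same injected liquid. Free dye is not volatile and cannot cross into an air pocket, so the pocket stays dark either way.

Could a bright stretch contain water without gel? In prefilled channels, free dye could diffuse into a leftover water plug and disguise it. Mine start dry, receive a single melt and are sealed. The gel might express a little liquid, but that is unlikely to displace a millimetre of trapped air. A wet film along the glass could fluoresce around a bubble, although its short path length should leave it much dimmer than a full channel, and further washing would not remove that effect anyway.

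Going the other way, I wonder whether filled regions could look dark. Melting spreads the label through the material, so patchy coupling should not survive as millimetre-sized holes. Low coupling would dim everything evenly, and this bright dye needs little incorporation to show against glass. Oxidation can weaken agarose gels, but the material is not crosslinked and should melt, and a failure to set would be apparent in handling. Heating might release some label, which only returns me to harmless free dye. Extra purification would cost scarce agarose and perhaps the booking without changing how I read the image.

I will add nothing to the clean-up or its verification. I will rinse, soak overnight, melt, inject, seal and scan as planned, and I am confident that residual free dye will not hide millimetre-sized air gaps.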